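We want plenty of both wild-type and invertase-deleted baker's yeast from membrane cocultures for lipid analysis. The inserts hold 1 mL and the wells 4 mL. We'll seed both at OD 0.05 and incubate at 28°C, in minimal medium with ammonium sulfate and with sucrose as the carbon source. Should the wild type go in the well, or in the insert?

Your choice also decides what share of the population digests food for everyone. Where only some cells pay for a shared enzyme, the others can drag down the whole harvest, probably by consuming nutrients that would have made more enzyme producers.

Here the sugars released by invertase cross the membrane. Wild type in the well gives 20% non-producers, while wild type in the insert gives 80%, which might leave too little of either strain to extract.

That swap can take Bacillus on protein from good growth to none measurable. For yeast it is only a suspicion, since labs report mixed outcomes, and some fungal mixtures catch up with or beat pure producers. Start with wild type in the well. Keeping that layout, adjust densities to try 20%, 50% and 80% mutant at two sucrose concentrations, alongside wild type facing cell-free medium. Follow each to its own plateau before choosing your harvest conditions.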